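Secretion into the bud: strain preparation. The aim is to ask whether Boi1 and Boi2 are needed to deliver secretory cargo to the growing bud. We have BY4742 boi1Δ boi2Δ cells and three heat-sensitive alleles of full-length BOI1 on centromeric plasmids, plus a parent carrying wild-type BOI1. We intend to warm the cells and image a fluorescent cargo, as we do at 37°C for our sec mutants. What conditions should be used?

1. Grow the strains at 26°C, their permissive temperature, and leave the alleles on their plasmids, because attempts to integrate them fail.

2. Make 35°C the default restrictive temperature. This choice matters most. In this background, some plasmid-borne mutants of full-length BOI1 fail on plates at 35°C but grow quite well at 37°C. Normal cargo delivery under the sec conditions could therefore wrongly suggest that the Boi proteins are dispensable.

3. Before imaging, spot identical serial dilutions of each mutant and the parent on matched plates. Incubate separate plates for two days at measured temperatures of 35°C and 37°C. This shows where each allele actually fails.

4. Compare the spots. Clearly better mutant growth at 37°C, with the parent growing well at both, identifies an allele for which the warmer condition is unsuitable. Keep that allele if it fails at 35°C, since it is still a usable conditional mutant.

5. Image the confirmed mutants at a measured 35°C, with the parent alongside to show what warming alone does to secretion.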